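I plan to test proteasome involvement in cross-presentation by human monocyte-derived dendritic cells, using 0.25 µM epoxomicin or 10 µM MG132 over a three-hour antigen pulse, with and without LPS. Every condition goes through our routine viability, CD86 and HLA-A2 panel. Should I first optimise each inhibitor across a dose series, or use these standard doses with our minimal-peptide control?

**Best answer:** Peptide controls can flatter damaged cells, because a full response may need only part of the machinery. Similarly, Mycobacterium marinum can grow normally in amoebae with undetectable EsxA protein, probably because a trace suffices.

For this to fool you, though, there must be an unseen loss. Chloroquine can cause one, lowering surface HLA-A2 while peptide responses look fine. Your two inhibitors leave HLA-A2 unchanged in these cells under these conditions, and your routine panel records it anyway.

Go with the standard doses. Start them 30 minutes before antigen, read each LPS condition separately, and take sensitivity to both as support for cytosolic processing.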